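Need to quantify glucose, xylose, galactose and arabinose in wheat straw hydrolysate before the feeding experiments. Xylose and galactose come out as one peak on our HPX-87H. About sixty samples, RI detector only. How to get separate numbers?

Use a lead-form column such as the Aminex HPX-87P, which separates all four with RI detection. Run degassed water at 0.6 mL/min and 80 to 85 °C, with deashing guards and 10 to 20 µL injections. At 35 minutes each, sixty samples plus standards take about two days.

Neutralise acidic samples to pH 5 to 6 with calcium carbonate and filter at 0.2 µm. Keep the guards fresh, since residual sulfate damages the column. Check resolution and recovery on one spiked hydrolysate first, because galactose will be a small peak just after a large xylose peak.

If you can't borrow or buy the column, measure galactose with a galactose dehydrogenase kit and subtract it from the 87H peak. The enzyme also detects arabinose, so correct using your HPLC value. Any mannose, usually minor in straw, will count as xylose.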